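Blood is centrifuged to obtain plasma free of platelets, whose stores inflate measurements of the lipid sphingosine 1-phosphate. A moderate spin lowers the reading. A longer, harder one raises it slightly again, possibly because tightly packed red cells release their own supply.

A liquid-nitrogen mill is meant to reduce dried root to fine powder with a magnetically driven impactor. Its fastest rate can leave larger particles than a middling rate, perhaps because the strokes are cut short.

The mechanisms differ, but in both cases a setting that helps at first becomes harmful further along its range.

**Worked case**

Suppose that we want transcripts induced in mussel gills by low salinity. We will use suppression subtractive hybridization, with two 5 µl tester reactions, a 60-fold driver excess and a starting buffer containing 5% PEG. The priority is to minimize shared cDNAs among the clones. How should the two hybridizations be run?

The first hybridization's duration corresponds to spin intensity or milling rate. Extending it removes more shared cDNA, but also drains the single strands that must later join into hybrids with both adapters. In mammalian material, going beyond roughly 18 hours can leave nothing amplifiable. Mussel cDNA is probably vulnerable too, at a time that must be measured.

Unlike the spin or the mill, this step need not be moderated. A long first hybridization pays if the second is accelerated with PEG, which raises effective strand concentrations. Test 8, 18 and 45 hours at 68 °C. Pool each pair without denaturing, and compare 5% with 15% PEG for a further 24 hours. Among the conditions that amplify reliably, choose the one that most enriches a spiked tester-only transcript over shared ones.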